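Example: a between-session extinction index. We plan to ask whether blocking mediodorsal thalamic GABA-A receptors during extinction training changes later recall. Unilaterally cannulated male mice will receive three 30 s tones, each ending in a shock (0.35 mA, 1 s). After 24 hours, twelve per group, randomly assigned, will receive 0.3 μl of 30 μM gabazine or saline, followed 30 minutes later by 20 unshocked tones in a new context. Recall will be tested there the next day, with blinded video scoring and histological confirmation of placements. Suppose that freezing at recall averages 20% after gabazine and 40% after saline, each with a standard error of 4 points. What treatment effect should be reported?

Freezing scores depend on movement and anxiety as well as memory, so it is worth asking whether gabazine could lower them directly. That would matter during extinction training, but your comparison comes a day later. Gabazine is a reversible antagonist, and this dose is only 9 pmol, which should leave the site within hours. To explain your result, it would have to cause enough lasting hyperactivity or reduced anxiety to halve freezing the next day, which is unlikely. Pre-tone freezing and movement in the recall videos would provide an easy check.

Learning under the drug and recalling without it could also introduce state dependence. However, that would usually weaken extinction recall and raise freezing, which is the opposite of your result.

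Report that unilateral mediodorsal gabazine before extinction training reduced freezing at drug-free recall by 20 percentage points, from 40% to 20%. The standard error of the difference is √(4² + 4²), or about 5.7 points, giving a 95% confidence interval of roughly 8 to 32 points (t(22) ≈ 3.5, p ≈ 0.002). This supports better extinction recall, although it does not distinguish stronger learning during the session from better consolidation afterwards.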